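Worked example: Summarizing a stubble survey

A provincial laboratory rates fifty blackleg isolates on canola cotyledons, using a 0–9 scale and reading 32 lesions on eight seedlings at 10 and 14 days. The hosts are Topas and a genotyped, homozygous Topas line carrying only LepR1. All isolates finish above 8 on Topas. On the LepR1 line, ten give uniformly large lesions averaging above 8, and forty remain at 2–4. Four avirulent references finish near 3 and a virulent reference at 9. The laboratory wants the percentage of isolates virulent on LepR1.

Begin by identifying the host in which the gene was tested. High ratings are ambiguous when a background supports only a feeble resistance response, as can happen in lines derived from Westar. Certain avirulent isolates then appear virulent while others remain restricted, so a lone control offers little protection. Such ratings require a further test in a strongly expressing host. This laboratory used Topas, which is such a host, and its records can be read in the ordinary way.

First, confirm the material. The differential is homozygous, carries one resistance gene and has been genotyped. Its susceptible parent is included for comparison.

Second, confirm infection. Each isolate should exceed about 8 on the parent by 14 days, or its test must be repeated. All fifty qualify, so the low ratings on the differential cannot be attributed to poor inoculum.

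Third, establish the resistant and susceptible ranges from the references. A good differential gives roughly 2–5 with several avirulent isolates and more than 8 with a virulent one. These guide values rest on limited evidence, so each laboratory should rely on its own controls for each gene. Here the references separate cleanly.

Fourth, inspect the lesions across both dates. Restriction followed by collapse, or a mixture of resistant and susceptible reactions, would suggest weak expression. In this survey, the low group stays low and the high group is uniform.

Fifth, classify and count. The ten isolates that cause about as much disease on the differential as on its parent are virulent. The forty that are clearly restricted are avirulent. The frequency is the number virulent divided by the number classified, so 10 divided by 50 gives 20%.

The laboratory should report that figure without testing a second background. It describes virulence on cotyledons among the sampled isolates, and any claim about crop losses would require field observations.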